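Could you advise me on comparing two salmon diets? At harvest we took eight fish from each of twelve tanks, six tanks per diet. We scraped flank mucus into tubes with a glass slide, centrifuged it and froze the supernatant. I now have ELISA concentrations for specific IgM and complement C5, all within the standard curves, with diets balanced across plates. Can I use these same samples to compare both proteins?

Mucus readings reflect whatever protein survives the trip from skin to well. When that trip includes a wipe, gauze or cotton, the material can retain particular proteins, and each target needs a recovery check against absorbent-free mucus. Your samples went from a glass slide straight into tubes, so no absorbent could have removed anything. Use them for both proteins as planned. Average the log concentrations within each tank, compare the six tank means per diet with a t-test for each protein, and report the back-transformed ratios with confidence intervals.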